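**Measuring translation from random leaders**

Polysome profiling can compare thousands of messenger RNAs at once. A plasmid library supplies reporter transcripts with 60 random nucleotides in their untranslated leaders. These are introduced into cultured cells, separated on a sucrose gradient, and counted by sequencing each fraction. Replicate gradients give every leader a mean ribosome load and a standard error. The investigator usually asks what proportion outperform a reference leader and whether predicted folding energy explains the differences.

Begin by establishing how many independent leaders the library contains. A single original insert can give rise to many slightly altered descendants during amplification. Read thresholds and replication do not remove them, since every transfection draws on the same stock. One lineage may contribute a fifth of all entries, pulling proportions and slopes toward its own behavior while making them look more precise. There is little basis for predicting this share in a new library, so measure it.

1. Plot pairwise mismatch counts. Unrelated leaders with balanced base composition center near 0.75 × 60 = 45.
2. Join leaders connected by any chain of close matches. Vary the distance cutoff and select a value at which these families stop changing.
3. Represent each family by the member with the greatest weight, w = 1/SE².
4. Divide the representatives that significantly exceed the reference by the family count, and calculate the interval from these numbers.
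5. Regress ribosome load on folding energy with family as a random effect, then confirm the result using representatives alone.

The estimates describe only families abundant enough to detect.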